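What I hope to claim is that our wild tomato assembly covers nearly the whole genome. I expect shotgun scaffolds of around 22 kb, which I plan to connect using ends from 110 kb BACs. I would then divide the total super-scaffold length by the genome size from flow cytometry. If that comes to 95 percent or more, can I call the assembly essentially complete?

That fraction won't establish completeness, because its numerator includes gaps. My inserts are also five times my scaffold length. In rice assembled with RePS, such linking can nearly double the span even with dense ends, probably through interleaved chains counting each other's sequence as gaps. I need to check whether my tomato pipeline does likewise, since inflation could disguise missing sequence.

I'll treat the BAC-only build as provisional and examine its span, the share of sequence placed, and local order. If all three hold up, I can keep it.

If they don't, I'll find a close tomato relative's assembly and confirm collinearity. I'll join my scaffolds wherever unique anchors make them consecutive and at least two pieces of evidence agree, taking order, orientation and approximate gaps but no bases. The BAC pairs will go in afterward, followed by the same checks. Lacking a suitable relative, I would try 40 kb fosmid pairs first.

Either way, I'll report assembled bases separately from span, and keep borrowed gaps out of any claim about our genome's size or coverage.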